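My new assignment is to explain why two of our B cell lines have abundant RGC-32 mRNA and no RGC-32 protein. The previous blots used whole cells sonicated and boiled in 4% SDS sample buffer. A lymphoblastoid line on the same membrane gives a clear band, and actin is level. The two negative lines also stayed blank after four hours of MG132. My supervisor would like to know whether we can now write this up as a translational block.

I cannot interpret the MG132 lanes yet, because protein could have accumulated and still stayed below detection. SDS alone can underreport RGC-32, and adding salt can turn an apparent absence into weak expression. Level actin does not exclude that.

My first job is to split each culture, including the lymphoblastoid line, into matching pellets. I will lyse them at 50 µL per million cells in our buffer with or without 300 mM NaCl, sonicate and boil them alike, and run equal volumes on one gel. The evidence for salt is only qualitative, so I need this comparison to learn how much it helps. The positive line may strengthen too, leaving a real contrast of low versus high.

If a new band repeats and falls with knockdown, these cells do make RGC-32. Should it remain low for its mRNA, I will redo MG132 and add a cycloheximide chase, harvesting into salted buffer before the cells deteriorate and probing MYC as a control. Stable RGC-32 that does not build up would then point, indirectly, to reduced translation.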